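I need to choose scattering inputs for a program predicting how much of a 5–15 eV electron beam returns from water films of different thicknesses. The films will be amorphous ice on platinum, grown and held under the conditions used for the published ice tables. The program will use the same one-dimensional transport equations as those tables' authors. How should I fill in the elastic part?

Reusing fitted coefficients makes me ask whether they are leaving the circumstances that gave them meaning. These ones can overstate thermalization distances when moved into liquid water. Experience there is mixed, which is why one would use liquid mean free paths with matching angles and check both photoinjection and radiolysis distances.

Nobody knows whether that trouble lies in the phase or the one-dimensional analysis, but either explanation requires something to change between extraction and use. I am changing neither. My films are the same solid, my equations are the same, and backscattering is what the coefficients were fitted to describe. I'll enter the published ice elastic and loss values unscaled, keep their angular convention, and calculate the thickness series.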